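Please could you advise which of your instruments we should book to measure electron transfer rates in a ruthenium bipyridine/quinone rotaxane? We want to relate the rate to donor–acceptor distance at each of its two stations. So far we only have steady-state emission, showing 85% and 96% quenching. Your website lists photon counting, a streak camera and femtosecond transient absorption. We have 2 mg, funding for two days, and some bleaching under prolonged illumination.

I'd book photon counting first, keeping the second day flexible. Assuming a typical unquenched ruthenium lifetime of 600 to 1,000 ns, your quenching implies lifetimes of roughly 90 to 150 ns and 25 to 40 ns. Even if your figures came from aerated solutions, both should be comfortably within range.

Bring a matched quinone-free reference, since each rate is the reciprocal of the quenched lifetime minus that of the reference. We would excite near 450 nm and detect around 610 to 620 nm, at 100 to 200 kHz so the emission decays between pulses. About 10 micromolar in 3 mL needs only around 0.1 mg per sample. Degas in sealable cuvettes, keep them dark, and compare absorption spectra before and after. The weak excitation should cause little bleaching.

Spend the first day on the reference and both states, with fresh repeats and a dilution to exclude intermolecular quenching. Watch for a component with the reference lifetime: a few percent of unquenched impurity or photogenerated hydroquinone could account for most of your residual emission and conceal much faster transfer.

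If the decay is instrument-limited, or you see only that long component, use the streak camera on day two. Transient absorption is better for transfer within a few picoseconds, or for seeking the semiquinone as evidence of electron transfer, although it risks more bleaching and fast recombination may leave little to detect. Otherwise, use that day for a temperature series.

Two stations will give you a rate ratio, but not a reliable distance law, because orientation and driving force may also change. A flexible rotaxane may also fold, bringing the pair closer at the nominally distant station, so check for contacts by ROESY before taking distances from an extended drawing. Bring NMR station occupancies if you can, as these help assign biexponential decays.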